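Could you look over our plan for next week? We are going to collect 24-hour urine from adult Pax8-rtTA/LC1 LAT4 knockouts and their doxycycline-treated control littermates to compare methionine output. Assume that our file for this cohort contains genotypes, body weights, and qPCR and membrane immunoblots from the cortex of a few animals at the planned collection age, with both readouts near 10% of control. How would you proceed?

Keep next week's date. Induced kidney knockouts need more time when LAT4 mRNA has dropped but much of the protein is still in the cortex, as happens two weeks after doxycycline begins. Your blots already put cortical protein loss at about 90%, in this cohort and at the relevant time, so there is nothing further to validate. Acclimate the mice to the cages and collect from both genotypes side by side. Multiply each urinary methionine concentration by the 24-hour volume, and compare daily output between the groups.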